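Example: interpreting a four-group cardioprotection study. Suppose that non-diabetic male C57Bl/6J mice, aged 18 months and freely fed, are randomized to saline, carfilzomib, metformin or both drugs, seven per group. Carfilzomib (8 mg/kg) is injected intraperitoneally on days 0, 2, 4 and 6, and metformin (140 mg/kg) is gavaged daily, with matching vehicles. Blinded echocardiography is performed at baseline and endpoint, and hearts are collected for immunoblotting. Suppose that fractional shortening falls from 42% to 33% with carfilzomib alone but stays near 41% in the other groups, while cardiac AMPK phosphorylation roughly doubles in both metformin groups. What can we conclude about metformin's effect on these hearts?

Metformin largely prevented the loss of systolic function caused by carfilzomib, and it increased cardiac AMPK phosphorylation. Carfilzomib alone cost nine percentage points of fractional shortening, whereas mice given both drugs stayed within about one point of baseline. Metformin alone left shortening unchanged, so the benefit reflects protection against the injury and is not a general boost in contraction.

Because metformin is a diabetes drug, we might ask whether low blood glucose produced these changes. That would require substantial hypoglycemia, but metformin mainly restrains hepatic glucose output and does not drive insulin secretion. At 140 mg/kg by mouth, an ordinary mouse dose, freely fed non-diabetic animals should keep their glucose in the normal range. Hypoglycemia is therefore not a credible explanation for either the preserved function or the kinase signal.

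The doubling of phosphorylation in both metformin groups shows that this response occurs with or without carfilzomib. In these aged male mice, metformin is cardioprotective, and the protection is accompanied by AMPK activation, making that kinase a reasonable candidate mediator.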